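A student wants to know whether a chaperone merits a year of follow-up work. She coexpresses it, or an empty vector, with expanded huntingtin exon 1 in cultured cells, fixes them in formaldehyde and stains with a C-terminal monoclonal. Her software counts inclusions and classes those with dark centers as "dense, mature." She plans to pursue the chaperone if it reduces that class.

1. What would a quick decision get wrong?

It would equate dark centers with density, although rings depend on the clone. One antibody may also undercount inclusions.

2. What should she do first?

She should co-stain both groups and untransfected controls, without retrieval, adding a pure proline-repeat antibody from another species. She should count inclusions in either channel and compare profiles through their centers.

3. What if the added antibody fills the rings?

General IgG exclusion is then unlikely, and epitope availability probably differs inside. Fewer rings alone would demonstrate neither looser aggregates nor protection.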